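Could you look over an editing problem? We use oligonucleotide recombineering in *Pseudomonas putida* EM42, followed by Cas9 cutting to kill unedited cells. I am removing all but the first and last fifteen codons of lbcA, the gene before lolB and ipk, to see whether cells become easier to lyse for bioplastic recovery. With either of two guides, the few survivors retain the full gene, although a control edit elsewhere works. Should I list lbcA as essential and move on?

Please hold off. Cas9 selection, like sucrose counterselection, can only recover a viable allele. Your edit keeps the reading frame but may remove an internal promoter or destabilize the message for lolB and ipk, which are both essential. Changing guides would fix neither problem.

The corresponding *P. aeruginosa* gene is reported to tolerate a gentamicin cassette in the operon's direction only, while resisting in-frame deletion. That is qualitative evidence from one strain. The promoter explanation and its extension to your species are inferences, but I would start there.

1. Confirm the gene order in your strain, and locate lolB's ribosome-binding site and start codon. Preserve both, even if they overlap lbcA.
2. Design a replacement carrying aacC1 and its own promoter, transcribed toward lolB. Leave out any trailing terminator, and avoid omega interposons, which block transcription.
3. Put it between equal homology arms on a sacB suicide plasmid, since an oligonucleotide cannot carry it. Use a host free of other gentamicin markers.
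4. Select integrants, then counterselect on sucrose with gentamicin present so that wild-type revertants die.
5. Verify both junctions, loss of the backbone, and absence of any intact lbcA. Resistance alone does not exclude a single crossover.
6. Skip marker removal, which would take away the promoter that may keep the cells alive.
7. Measure lolB and ipk RNA against the parent, because the cassette could raise or lower it.
8. Test whether lbcA alone, supplied in trans, reverses any change in lysis. LolB also affects the envelope, so this control matters.

If the replacement fails too, supply lolB and ipk from another site and repeat your original edit before calling lbcA essential. You can also build the reversed cassette as a check, since recovery in just one orientation points to an effect on neighboring genes.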